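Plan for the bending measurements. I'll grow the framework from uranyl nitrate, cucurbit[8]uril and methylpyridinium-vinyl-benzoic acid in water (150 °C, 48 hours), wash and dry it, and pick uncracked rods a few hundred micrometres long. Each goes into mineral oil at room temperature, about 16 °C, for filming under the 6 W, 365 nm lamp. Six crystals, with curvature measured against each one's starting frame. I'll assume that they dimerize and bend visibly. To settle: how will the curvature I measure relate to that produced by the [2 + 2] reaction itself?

Let's draw a rod lit from one side. The lit layer dimerizes more than the back, their lengths no longer match, and the rod curves. What else could bend it?

We start with the lamp, which also heats. A 6 W lamp delivers roughly a few milliwatts per square centimetre, so let's generously absorb ten. Uniform warming of the oil shouldn't curve a free rod, so we need a temperature difference across it. For a thickness of 20 µm and a conductivity around 0.3 W/m/K, that is roughly 0.01 K. Even with an expansion coefficient of 10⁻⁴ per kelvin, we get a bending radius of tens of metres, whereas visible bending needs millimetres. Heat falls short by about a thousandfold or more. Convection might shift the rod, but is far too weak to flex it.

Next we take the oil and the uranyl together, since excited uranyl can abstract hydrogen from hydrocarbons. To compete, that reaction would have to strain a substantial layer of crystal. But the oil should reach little beyond the surface, and the strongly absorbing styrylpyridinium ligand takes most of the light. Nor is the oil likely to swell this polar framework, or to resist slow bending appreciably.

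Finally, washing and drying could remove lattice water and leave a rod slightly curved. That happens before our starting frame, so we subtract it. Further water loss would have to be rapid and one-sided to matter, and the oil slows it.

So we should expect the measured curvature to be essentially that produced by the [2 + 2] reaction, with a negligible thermal contribution. We should film with the bend lying in the image plane and record each rod's thickness, since thinner rods generally curve more. A bend that persists just after the lamp goes off will confirm this, because the thermal gradient vanishes within milliseconds.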